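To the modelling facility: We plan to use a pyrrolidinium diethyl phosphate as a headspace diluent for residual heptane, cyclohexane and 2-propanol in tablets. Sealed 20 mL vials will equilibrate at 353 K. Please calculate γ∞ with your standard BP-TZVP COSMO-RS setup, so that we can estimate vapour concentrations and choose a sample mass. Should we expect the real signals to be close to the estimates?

Possibly not. Your request relies on a default level of theory to give true magnitudes for both polar and nonpolar compounds. Each level of an approximate model carries its own biases, and going higher need not shrink them, probably because the main error lies in assumptions that the levels share.

For COSMO-RS, the suspect assumptions concern molecular interactions. The direction is something known from diethyl phosphates in particular: BP-TZVP tends to underestimate hydrocarbon γ∞ and to overestimate alcohols about threefold. A larger γ∞ drives more solute into the vapour, so your hydrocarbon signals may exceed the estimates, while 2-propanol may fall well short. You could choose too little sample to quantify the alcohol.

Moving everything to BP-TZVPD-FINE would not cure this. It does best for alcohols, ketones and ethers, but can put alkanes about tenfold high and cycloalkanes about fivefold. For hydrocarbons our cheapest level, BP-SVP-AM1, generally lands nearest, while remaining somewhat low. We suggest it for heptane and cyclohexane, with FINE for 2-propanol.

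Other laboratories have had mixed results, so please check before fixing the method. Measure the partitioning of each solute in spiked vials of the diluent, and we will run all three levels and choose, family by family, the one with the smallest root mean square of ln(predicted/measured). Until then, allow at least a twofold margin in sample mass.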